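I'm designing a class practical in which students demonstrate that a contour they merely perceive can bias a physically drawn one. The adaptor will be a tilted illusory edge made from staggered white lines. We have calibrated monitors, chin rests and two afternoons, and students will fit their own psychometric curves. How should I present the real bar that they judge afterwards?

Best answer: Your adaptor comes with a patterned field, so choosing a test also means choosing whether that field persists. Aftereffects carry over less well between unlike fields, possibly because the visual system adapts to a feature within its setting. A bar shown alone could leave the class measuring nearly nothing and deciding that illusory edges can't affect real ones.

Tilt aftereffects depend partly on background likeness, and plain gray can hide this one even with mean luminance matched. Use a black bar, since other contrasts need piloting. Lay it over the same white lines with the stagger removed, shifted by half their spacing, in the same aperture. Pilot this yourself, because the effect is much smaller than bar-to-bar adaptation. Then have students measure subjective vertical with and without adaptation on that display, on gray and on short orthogonal lines, in counterbalanced order, and compare their three shifts.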